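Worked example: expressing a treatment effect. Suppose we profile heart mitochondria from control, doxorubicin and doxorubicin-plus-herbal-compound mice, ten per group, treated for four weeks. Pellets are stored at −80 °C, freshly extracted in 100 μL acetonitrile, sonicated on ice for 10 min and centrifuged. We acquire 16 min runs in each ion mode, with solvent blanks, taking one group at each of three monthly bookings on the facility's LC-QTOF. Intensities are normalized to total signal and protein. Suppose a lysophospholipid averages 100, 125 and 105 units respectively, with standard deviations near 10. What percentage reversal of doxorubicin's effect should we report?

The arithmetic I'm tempted to do is (125 − 105)/(125 − 100), or 80%. First, though, I need to ask what those units measure. Ion intensity depends on the amount of lipid, but also on source cleanliness, tuning, mobile phase and co-eluting compounds that suppress ionization. Each group is run in a different month, so any change in those is inseparable from treatment.

Could that be big enough? I'd need only a 25% higher response in the second booking and 5% in the third to get these means from identical mitochondria. Shifts of tens of percent in individual features are quite ordinary between months on a shared QTOF. Total-signal normalization corrects a uniform sensitivity change but not a compound-specific one, protein corrects for input, and solvent blanks reveal background. The standard deviations of 10 describe only scatter within a booking, so they can't reassure me.

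If the pellets were collected together, storage time also differs by group. Lysophospholipids can form by hydrolysis, though at −80 °C I'd expect that to matter less than the instrument.

I wouldn't report a percentage reversal, because even the doxorubicin effect in the denominator is unestablished. With no common reference across bookings, these data can't be corrected afterwards. I'd extract retained pellets together and run all three groups in randomized order in one session, with pooled quality controls and a labelled lysophospholipid internal standard. If three bookings are unavoidable, each needs a balanced share of every group. Should the same means survive that, I'd report about 80%, with a confidence interval.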